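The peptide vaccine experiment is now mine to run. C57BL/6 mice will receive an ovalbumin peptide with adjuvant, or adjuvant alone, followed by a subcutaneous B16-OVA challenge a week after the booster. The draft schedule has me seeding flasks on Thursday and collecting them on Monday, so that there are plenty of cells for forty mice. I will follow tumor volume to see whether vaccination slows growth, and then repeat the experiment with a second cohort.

Four days without a split is what catches my eye. B16 cells grow quickly, and those flasks could be packed by Monday. In at least one B16F10 stock, cultures at about 80–100% confluence give black pellets, and black cells make smaller day 12 tumors than pale cells after intradermal injection. Simply counting live cells would miss that.

I have a different derivative and a different route, so for me this is a reason for care and not a known outcome. Still, weak control tumors could obscure protection, and differently grown batches could make my cohorts disagree. Keeping the cells sparse costs little.

1. I will thaw in time for 3–5 passages, splitting first at 50–60% confluence. Because the booster fixes my challenge date, I will start a backup vial too.
2. I will begin with 1.5 × 10^6 cells in 8 mL per 10 cm dish and adjust to this line's growth. I expect to split about daily, weekends included, so that no dish passes 80%.
3. I will watch pellet color during these passages. If my stock is black even from sparse dishes, I will rely on confluence.
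4. On challenge day, I will look for a gray to white pellet and at least 95% viability. A previously pale culture that has gone black will be replaced with the backup, regardless of its count.
5. I will inject both groups from one pooled suspension, alternating between them, and use the same harvest density for the second cohort.

If we ever need darkened cultures, I will first give about five unvaccinated mice dark cells and another five the same viable number of pale cells, comparing tumors on days 4 and 12. Smaller tumors from dark cells would keep the restriction in place, while matching growth in repeated batches would let me ease it.

For now, I am replacing the Thursday-to-Monday expansion with more dishes and daily splits.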